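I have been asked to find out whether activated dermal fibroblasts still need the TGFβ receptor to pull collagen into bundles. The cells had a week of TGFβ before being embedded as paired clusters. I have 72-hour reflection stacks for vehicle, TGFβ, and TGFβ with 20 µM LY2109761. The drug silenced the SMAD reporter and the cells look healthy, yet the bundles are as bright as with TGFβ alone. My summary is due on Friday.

Bright bundles in those wells could arise from remodeling that survived the drug or from remodeling that the drug caused. LY2109761 can suppress bundling near 2 µM but induce it through MEK–ERK at 20 µM, even without TGFβ. SMAD stays silent and the cells live in either case, so I cannot yet call the receptor dispensable.

I will repeat the gels at 0.25, 0.74, 2.2, 6.7 and 20 µM, each with and without TGFβ, adding drug 90 minutes ahead and matching DMSO at 0.2% or less. Inhibition is (T − D)/(T − C), using bundle intensity with TGFβ (T), TGFβ plus drug (D) and vehicle (C). I must look at the individual doses before fitting anything.

If bundling falls and then returns, and the top dose alone exceeds vehicle, the drug explains my stacks. I will keep the lowest dose that suppresses bundling and SMAD without raising phospho-ERK relative to total ERK or killing cells. These concentrations rest on one culture system, so my own curve decides.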